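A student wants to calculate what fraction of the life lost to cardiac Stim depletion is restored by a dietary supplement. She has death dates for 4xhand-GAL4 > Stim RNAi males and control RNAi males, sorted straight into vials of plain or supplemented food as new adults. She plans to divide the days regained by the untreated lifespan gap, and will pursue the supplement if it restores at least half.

Start with what generates the gap. Let H be the days lost through the heart. This knockdown also damages wings, probably because hand is expressed in wing hearts, costing a further W days. Controls bear neither cost, so the difference in Kaplan–Meier medians is approximately:

D(winged) = H + W.

Amputating everyone's wings removes W, while a shared surgical cost roughly cancels:

D(wingless) ≈ H.

Her denominator is therefore too large, perhaps 2.5-fold, and a worthwhile rescue could miss her threshold. That factor is tentative, and wing-related deaths may also mask the days regained, so she needs new measurements.

On eclosion day, she should clip both wings from all four groups under matched anesthesia, regardless of wing appearance. In each of at least three independent cohorts of about 30 per group, she then calculates:

Fraction restored = 1 − D(wingless, supplemented) / D(wingless, plain).

Parallel intact groups give W = D(winged) − D(wingless). Because other tissues could still affect the remainder, she should check H using tinC-GAL4, which leaves wings undamaged.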